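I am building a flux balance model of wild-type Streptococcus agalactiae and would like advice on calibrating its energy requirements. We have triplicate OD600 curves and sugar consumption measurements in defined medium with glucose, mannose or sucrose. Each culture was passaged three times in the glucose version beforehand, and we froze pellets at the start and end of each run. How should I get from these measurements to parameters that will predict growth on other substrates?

Before fitting anything, establish which genotype produced those curves. Defined medium can enrich mutants of the fatty acid synthesis repressor FabT in just one to three overnights. Your parameters could absorb mutant behavior and pass it into every prediction.

Amplify *fabT* directly from your pellets and compare the Sanger traces with those of stock grown in Todd Hewitt. Watch for double peaks or overlapping sequence. Mutant height divided by mutant plus wild-type height approximates the mutant share, though variants under roughly 15–20% each can hide.

For the safest calibration data, repeat the measurements using three colonies precultured only in Todd Hewitt. Harvest at OD600 0.4, wash twice in defined medium lacking sugar, and start at 0.05. Take growth and uptake rates from the same log-linear interval, after one or two doublings, and check *fabT* at both ends again. Fit your energy parameters to the cultures that still read as wild type.

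This selection is known from only one background and formulation, so your old data may be sound. Comparing the two calibrations will show how much it matters.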